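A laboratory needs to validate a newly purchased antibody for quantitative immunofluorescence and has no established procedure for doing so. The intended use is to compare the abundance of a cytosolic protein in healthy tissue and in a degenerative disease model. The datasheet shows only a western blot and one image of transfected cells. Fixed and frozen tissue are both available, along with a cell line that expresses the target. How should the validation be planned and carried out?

Build the validation around a genetic negative control, then show that signal tracks abundance under your actual staining conditions. The datasheet establishes neither specificity in tissue nor sensitivity at endogenous levels.

Start with the cell line. Make a CRISPR knockout, or use two independent siRNAs with knockdown confirmed by qPCR, and stain alongside control cells fixed like your tissue. Signal should disappear or fall accordingly. Blot the same cells and both tissue groups to look for cross-reactive bands. Knockout tissue is better still. Without it, use regions known to lack the target and a second antibody against a different epitope. Peptide blocking does not prove specificity.

Next, optimize on healthy and diseased sections together. Begin with formaldehyde-fixed tissue, since soluble proteins can leak from unfixed cryosections. Compare no retrieval, citrate pH 6 and Tris-EDTA pH 9, heating for 20 minutes at about 95 °C. Block in 5% serum with 0.2% Triton X-100, and titrate from 1:100 to 1:2,000 overnight at 4 °C. Choose the best separation of positive from negative. If fixation destroys the epitope, try frozen sections fixed for 10 minutes in 4% paraformaldehyde.

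Include unstained and secondary-only sections from both groups, because degenerating tissue often has more lipofuscin and endogenous IgG. A far-red fluorophore reduces interference from autofluorescence.

To test quantitative performance, compare staining with western blot measurements across a graded knockdown, then repeat tissue staining on three separate days. Technical variation should be well below the difference you hope to detect.

Blot soluble and insoluble tissue fractions too, since aggregation can hide epitopes and mimic protein loss even with a specific antibody. If your target aggregates, stain adjacent sections from both groups with an antibody to a distant epitope, with at least one of the pair binding outside the aggregate core. Lower intensity with both supports real depletion, while extra loss with only one may reflect masking or unequal sensitivity.

For the study, balance groups within batches, include a reference section in each, and image blind at identical, nonsaturating settings. Measure background-subtracted intensity within cells defined by an independent marker, so cell loss is not mistaken for reduced expression. Treat each animal as one replicate, and reserve enough of one antibody lot to finish.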